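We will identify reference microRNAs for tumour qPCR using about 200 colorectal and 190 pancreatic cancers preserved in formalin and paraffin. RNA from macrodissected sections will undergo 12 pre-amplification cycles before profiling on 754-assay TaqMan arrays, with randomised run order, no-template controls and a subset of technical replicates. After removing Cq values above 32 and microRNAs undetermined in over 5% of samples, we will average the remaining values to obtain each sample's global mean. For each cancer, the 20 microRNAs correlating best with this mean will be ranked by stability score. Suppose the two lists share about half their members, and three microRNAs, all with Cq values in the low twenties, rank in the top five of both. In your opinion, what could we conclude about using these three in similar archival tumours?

The first thing I would ask is what tracking the global mean actually demonstrates. In archival tissue, much of the variation in that mean reflects amplifiable input, block age and reverse transcription efficiency, so many microRNAs will correlate with it simply because poor samples are poor throughout. But that shared variation is exactly what a reference should capture, and your stability ranking then favours those with little variation of their own. There is also slight circularity, since each candidate contributes to the mean, but with roughly a hundred or more retained assays its weight is about one percent or less, far too little to create the result.

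I would also consider whether the three agree because they are co-transcribed, or are close relatives that the assays cross-detect. That would make them less independent than three references should be. To explain their ranking, however, their family would have to dominate a broad average in two different cancers, which is unlikely. A look at their sequences and loci will tell you whether any is redundant.

The last concern is that pre-amplification or the detection filters might have manufactured stability. Cq values in the low twenties are about ten cycles clear of your cutoff, so dropout and censoring should barely affect these three. Pre-amplification bias is mostly a constant offset for each assay, and it would have to vary between samples to matter, which your technical replicates would expose.

You could reasonably conclude that these three are good reference microRNAs for similarly processed colorectal and pancreatic tumours. Reaching the top five in two large, separate cohorts is persuasive, and half overlap between the lists is unsurprising for different tissues. I would normalise to their mean Cq as a practical substitute for the global mean, with the usual check that it does not differ between your study groups. The conclusion applies within each cancer type, and does not automatically extend to normal tissue or plasma.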